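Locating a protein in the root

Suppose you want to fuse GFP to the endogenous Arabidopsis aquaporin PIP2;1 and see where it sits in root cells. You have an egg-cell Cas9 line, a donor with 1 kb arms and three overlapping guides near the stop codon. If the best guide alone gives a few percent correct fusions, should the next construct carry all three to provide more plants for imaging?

A junction band appears whenever one end of the donor has joined the target correctly. The other end may be equally correct, or it may have been sealed by end joining with extra T-DNA attached. Counting bands thus mixes the fusions you want with alleles you cannot trust for imaging.

Cassette number can shift that mixture. At ROS1, where a lone guide works well, three or four cassettes lower the precise yield severalfold while junction bands stay common. Using different guides does not avoid the loss. Guide complexes may interfere with each other or with repair, or the longer construct may be at fault, but the cause is unsettled.

The decline is known from that one locus, and not all laboratories get the same result, so check your own gene. Dip plants of the same Cas9 line side by side with the same donor carrying one or three cassettes of your best guide. Screen several hundred T1 plants each, or more for rare events, and compare the proportions giving the correct full-length allele with primers outside both arms. In the meantime, build your imaging lines with the best guide alone.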